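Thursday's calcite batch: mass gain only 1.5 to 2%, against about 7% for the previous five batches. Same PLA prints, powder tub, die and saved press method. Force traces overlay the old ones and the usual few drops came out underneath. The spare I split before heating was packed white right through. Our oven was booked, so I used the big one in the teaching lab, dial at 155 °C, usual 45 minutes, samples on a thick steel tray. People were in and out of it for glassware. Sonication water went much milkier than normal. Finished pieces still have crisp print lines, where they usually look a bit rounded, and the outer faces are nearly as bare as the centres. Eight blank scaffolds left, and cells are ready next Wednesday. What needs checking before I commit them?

Check the temperature the samples actually reach, because Thursday's batch was almost certainly underheated. The packed spare shows that filling worked, while crisp print lines, bare outer faces and milky washings say the PLA never softened enough to grip the calcite.

The likeliest cause is slow warming on the thick tray, especially if it went in cold, made worse by the door openings. The teaching oven may also run below its dial. The simplest fix for both is to book your own oven now and use your usual tray.

Before using any blanks, bury a fine thermocouple in a dummy, such as a repacked Thursday reject, and log your normal 45 minute bake. If you must use the teaching oven, repeat this there. A slow climb calls for a thin or preheated tray, dips call for keeping the door shut, and a low plateau calls for a higher setting. Match your own oven's peak temperature and time near it. Don't raise the dial by guesswork, as PLA is close to melting here and the pores can slump.

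Then run one blank through the whole process. Look for slightly rounded print lines, normal wash water and about 7% gain after drying to constant mass, and split it to check the centre. If it passes, coat the other seven in two runs so that one mishap cannot take them all. If the lines stay crisp, add 10 to 15 minutes on the next. Only if they round and the gain stays low would I look at the sonication time and power.

Aim to finish by Monday, leaving Tuesday for sterilising and prewetting, and print spares now if you can. Thursday's pieces can probably be dried, repacked and rebaked as reserves, but keep them out of the main comparison, since the first bake will have changed their crystallinity.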